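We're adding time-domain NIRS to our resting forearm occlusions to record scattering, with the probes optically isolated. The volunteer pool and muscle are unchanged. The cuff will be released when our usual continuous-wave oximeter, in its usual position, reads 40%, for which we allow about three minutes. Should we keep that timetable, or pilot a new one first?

Stray light between probes would be most people's worry, but yours are isolated. An old timing alongside new equipment does make me pause, since expectations formed in one system can fail when applied to another. Judging bacterial numbers in soft agar by the cloudiness of broth, for example, can greatly undercount them. Likewise, time-domain forearm saturation falls about 4 points per minute where a continuous-wave device may show 11, so waiting for it to reach 40% could take over seven minutes.

That trouble requires the threshold to move to the new device. Yours is still read from the original oximeter, so the time-domain slope has no bearing on when the cuff comes off. Keep your timetable and release at 40% as usual.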